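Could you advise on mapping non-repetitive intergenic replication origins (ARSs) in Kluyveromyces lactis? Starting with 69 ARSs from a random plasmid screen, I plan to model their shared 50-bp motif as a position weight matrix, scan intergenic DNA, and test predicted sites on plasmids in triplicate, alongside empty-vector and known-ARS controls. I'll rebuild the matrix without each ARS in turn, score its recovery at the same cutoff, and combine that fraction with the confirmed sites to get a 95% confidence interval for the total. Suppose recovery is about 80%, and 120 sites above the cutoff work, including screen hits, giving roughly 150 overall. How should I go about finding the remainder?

My first thought is that a weight matrix could miss origins with unusual spacing or weak motifs. But the 69 starting ARSs were selected by function, without reference to the motif, so atypical ones could enter that set and would fail the leave-one-out test. The 80% recovery already allows for them, and dividing 120 by 0.8 puts them back into the total.

That correction depends on the screen hits resembling other ARSs in motif score. Cloning biases, such as restriction site spacing, should be largely unrelated to score. A preference for strong ARSs could make recovery somewhat optimistic, but both the screen and the confirmation ask for plasmid maintenance, so their thresholds should be similar. For the total to be 200, true recovery would have to be only 60%, and I see no reason for a bias that large. Sampling uncertainty alone gives roughly 135 to 170.

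I therefore expect about 30 ARSs below the cutoff, and some are already in hand. About 14 screen hits failed leave-one-out recovery, although a few may pass with the full matrix. That leaves roughly 15 to 20 still undiscovered.

I would first add the known low-scoring ARSs to the map, then rebuild the matrix from all confirmed sites and test intergenic candidates in descending score below the old cutoff, favoring long gaps between known ARSs. When the yield dwindles, I would switch to a deeper functional screen, using sheared DNA or a different enzyme, and sequence the selected plasmids as a pool, since only about one hit in eight or ten will be new. That should recover the poorest motif matches and independently check the working total of about 150.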